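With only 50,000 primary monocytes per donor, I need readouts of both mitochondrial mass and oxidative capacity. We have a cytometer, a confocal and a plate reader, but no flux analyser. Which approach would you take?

I would use the confocal to measure mitochondrial volume and succinate dehydrogenase (SDH) activity in sister wells. This needs very few cells, although it reports enzyme capacity rather than respiration. Keep the SDH wells unstained and compare donor averages, because MitoTracker Green can lower the rate even after washing. That may vary with cell type, so only measure both in the same monocytes if stained and unstained rates match.

Settle about 10,000 cells into each of four poly-D-lysine-coated wells of a glass-bottom 384-well plate. Load one with 100 nM MitoTracker Green for 30 minutes, wash, and take low-power stacks at 0.2 µm steps. Permeabilise the other three briefly with about 0.002% digitonin, then add 1.5 mM nitroblue tetrazolium, 1 mM methoxy-PMS, 0.1 mM azide and 50 mM succinate in phosphate buffer, pH 7.4.

Record transmitted light at 561 nm every 15 seconds for ten minutes at a fixed temperature, and take each cell's initial optical density slope. Run wells singly, aiming for 50 to 100 cells per donor, with malonate replacing succinate in one as the blank. Practise on spare cells, and standardise settling time because adhesion activates monocytes.

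With many donors, cytometry using MitoTracker Green and 20 nM TMRM, plus an FCCP control, is faster, but gives membrane potential rather than capacity. Plate reader oxygen probes generally need more cells than you have.

Either way, remove platelets with slow washes during isolation, since they stick to monocytes and bring their own mitochondria.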